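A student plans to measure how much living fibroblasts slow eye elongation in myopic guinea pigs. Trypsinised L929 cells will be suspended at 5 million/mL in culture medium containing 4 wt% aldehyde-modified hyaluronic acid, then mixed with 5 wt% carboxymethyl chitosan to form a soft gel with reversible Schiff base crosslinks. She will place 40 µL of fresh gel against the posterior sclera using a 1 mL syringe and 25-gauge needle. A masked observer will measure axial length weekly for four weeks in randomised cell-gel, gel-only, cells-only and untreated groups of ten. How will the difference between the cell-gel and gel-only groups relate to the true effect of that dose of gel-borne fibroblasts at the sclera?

Aldehydes on the hyaluronic acid react with amino groups on the chitosan to form imine bonds, without an initiator or ultraviolet light. Because these bonds break and re-form, the gel yields under pressure, flows through a needle and heals afterwards, holding its cells where they were placed. Assuming equal volumes of the two solutions, each 40 µL dose carries roughly 100,000 cells.

The comparison would understate their effect if injection killed a large share of them. However, a 25-gauge needle has a bore of roughly 250 µm, more than ten cell diameters, and is routinely suitable for delivering cells. A soft gel of this kind also moves largely as a plug, with shear concentrated in a thin layer at the wall, so most cells are deformed very little. With steady hand injection, losses should be too small to change the effective dose appreciably.

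Both groups receive the same needle injury, volume and polymer, so any mechanical support or tissue reaction due to the gel itself is shared. Randomisation and masking keep allocation and measurement from favouring either group.

The difference between the cell-gel and gel-only groups should therefore be a fair estimate of the true effect of that dose of gel-borne L929 cells, within the sampling error of ten animals per group. If the cells slow elongation, the cell-gel eyes will have grown less by about that amount at four weeks.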